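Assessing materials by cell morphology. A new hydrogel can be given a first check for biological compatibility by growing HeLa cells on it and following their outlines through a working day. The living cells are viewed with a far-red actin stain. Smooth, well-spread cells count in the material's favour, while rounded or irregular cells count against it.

A harmless gel can be wrongly rejected when the stain itself deforms the cells. SiR-actin stabilises filaments, and as little as 100 nM can cause aggregates and blebbing in HeLa cells over six hours. Verapamil can shorten the onset of blebbing to under an hour. Use SiR-XActin instead, which binds more weakly and labels evenly. Apply 0.5–1 µM for two hours at 37°C without verapamil, and keep it in the medium while imaging. Independent evidence is limited, so confirm in transmitted light that stained cells resemble solvent-only cells on the same gel.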